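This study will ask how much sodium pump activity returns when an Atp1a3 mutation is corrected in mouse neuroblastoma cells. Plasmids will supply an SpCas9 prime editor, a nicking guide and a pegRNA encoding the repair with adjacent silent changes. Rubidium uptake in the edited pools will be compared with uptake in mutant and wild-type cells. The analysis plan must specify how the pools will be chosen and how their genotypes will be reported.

Guide selection will precede uptake measurements, because incomplete correction and disruptive indels both limit apparent rescue.

Candidates will include NGG PE3 guides and edit-matching PE3b guides at either NGG or NAG. A conventional NGG search could exclude a useful option. With plasmid delivery and silent changes, an NAG PE3b guide moderately increases correction over no nicking guide in a mouse cell line while keeping indels well under 1%. How widely this holds across sites is unknown, so selection will rest on our own sequencing.

The NAG candidate, the leading NGG candidate and a non-targeting guide will each be transfected in triplicate. Editor, pegRNA and total guide quantity will be identical. Correction and indels will be reported separately as percentages of aligned reads, with untreated cells defining background.

An indel ceiling will be recorded before sequencing, and conditions exceeding it will be excluded. The non-targeting condition will be eligible on the same terms as the others. The eligible condition with the highest mean correction will supply the pools for rubidium uptake.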